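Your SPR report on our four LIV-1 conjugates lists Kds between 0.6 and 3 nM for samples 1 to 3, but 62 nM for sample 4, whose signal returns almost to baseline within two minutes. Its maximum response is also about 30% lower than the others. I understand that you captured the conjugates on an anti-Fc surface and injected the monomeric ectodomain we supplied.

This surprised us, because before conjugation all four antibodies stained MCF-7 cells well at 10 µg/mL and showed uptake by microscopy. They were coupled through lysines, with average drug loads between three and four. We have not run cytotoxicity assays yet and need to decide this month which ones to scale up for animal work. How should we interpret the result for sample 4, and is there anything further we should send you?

Sample 4 binds monomeric LIV-1 more weakly and dissociates quickly, but we would keep it in contention. Our format measures binding one arm at a time, whereas on cells both arms can engage. Your staining at 10 µg/mL, about 67 nM, could therefore easily hide this difference.

Most likely, the parent antibody simply has lower affinity. Alternatively, coupling may have modified a lysine near its binding site. The lower response could reflect incomplete saturation, less captured conjugate or an inactive fraction, so it does not establish damage by itself.

Please send about 100 µg of each unconjugated parent, especially number 4, with any SEC and drug load distribution data. We would compare parent and conjugate side by side, extend the ectodomain series to about 600 nM and normalize to capture level. Matching results would indicate intrinsic affinity. A tighter or more active parent would implicate conjugation, in which case try a lower drug load or cysteine coupling.

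Meanwhile, titrate parents and conjugates on MCF-7 cells on ice, from about 0.01 to 600 nM. Start a five-day cytotoxicity assay on all four now, including antigen-negative cells, a nonbinding conjugate and free payload. Do not drop sample 4 just for killing no better than the nonbinding conjugate, since a potent payload can kill nonspecifically at concentrations too low for a weak binder to engage.

Base scale-up on specific cell binding, uptake and monomer content. If sample 4 passes, take it forward beside your best tight binder, since weaker binding can improve tumor penetration and slow clearance. That may not hold if LIV-1 is sparse, so compare them in xenografts with the nonbinding conjugate. Step doses down about threefold until they separate, and follow regrowth for six to seven weeks.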